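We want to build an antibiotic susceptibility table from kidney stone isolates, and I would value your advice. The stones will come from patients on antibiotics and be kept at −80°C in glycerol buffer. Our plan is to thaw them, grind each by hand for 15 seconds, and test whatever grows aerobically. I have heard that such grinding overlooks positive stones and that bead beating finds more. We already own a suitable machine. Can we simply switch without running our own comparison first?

Yes. For thawed stones cultured aerobically, your planned grinding misses around a quarter of those that beating detects, including some with heavy growth, while the reverse is rare. Each missed stone contributes no isolate to your susceptibility table. Beating can still drop a species from a mixture, so do not present the table as exhaustive.

Put each fragment in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline, confirm the machine's speed setting, and run one 15-second cycle. Include a buffer blank, and make the switch from your first stone.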